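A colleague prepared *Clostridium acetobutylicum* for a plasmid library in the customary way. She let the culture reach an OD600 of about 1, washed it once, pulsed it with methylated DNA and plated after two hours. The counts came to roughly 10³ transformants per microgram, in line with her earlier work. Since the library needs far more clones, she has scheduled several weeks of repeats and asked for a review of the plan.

Her efficiency is normal for that procedure, but repeating it is a slow way to build a library. The step most worth changing is the harvest. Waiting for a large pellet appears to sacrifice competence, and a preparation built around younger cells can be about three orders of magnitude better.

She should stop growth at OD600 0.2–0.25 and compensate with about five times the culture volume. She should then wash twice in ice-cold anaerobic sucrose-phosphate buffer, concentrate 200-fold and add DMSO to 10%. Such cells reportedly stay competent for eight weeks at −80°C, which she should confirm before relying on a stock. Each pulse needs at least 10 µg of methylated plasmid, followed by at least four hours of recovery and plating of tenfold dilutions.

Support for this approach is thin, and experience elsewhere is mixed. Before committing the library, she should transform old and new preparations with a replicating control, keeping recovery equal because dividing cells inflate counts. If the new batch remains near 10³ per microgram, harvest density and methylation are the first things to check.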